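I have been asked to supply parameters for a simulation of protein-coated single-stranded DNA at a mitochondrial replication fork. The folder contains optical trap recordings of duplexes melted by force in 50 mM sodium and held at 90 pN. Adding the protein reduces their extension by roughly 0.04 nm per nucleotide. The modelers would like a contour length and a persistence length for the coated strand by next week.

Before fitting anything, I need to know how many strands carry the load. The peeled complement is probably still there. If the protein ties it to the taut strand, each feels as little as 45 pN, and I would be handing the modelers elastic recoil labeled as compaction.

I can estimate that recoil from x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Until I have our own bare-strand fit, I will use L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. That gives x(90) − x(45) ≈ 0.05 nm/nt. Partial coupling could explain everything in this folder, although arithmetic cannot prove it.

So I need tethers with the complement digested away, measured at 90 pN in the same buffer. If the signal shrinks, I will check binding and washout rates to exclude low occupancy. Matching rates would not rescue the old amplitudes.

Then I will equilibrate those single strands with protein at high force and fit rapid release curves. The simulation gets its two lengths from those fits.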